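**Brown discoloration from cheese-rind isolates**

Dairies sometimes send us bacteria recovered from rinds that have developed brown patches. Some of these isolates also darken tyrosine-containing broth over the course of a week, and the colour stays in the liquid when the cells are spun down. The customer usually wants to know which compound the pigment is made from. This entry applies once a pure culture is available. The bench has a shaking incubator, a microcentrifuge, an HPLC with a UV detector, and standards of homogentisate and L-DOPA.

1. **Find when colour first appears.** Watch a trial flask, or follow filtered supernatant at 400 nm. Onset varies with organism, medium and temperature, so a fixed hour is unreliable.
2. **Collect at that first tint.** This step matters most. A darker flask looks more promising, but free homogentisate can largely disappear within half a day, probably through oxidation, while its products keep adding colour. If only one sample is possible, take it now.
3. **Bracket the onset for each new isolate.** Sample before and after it, no more than 12 h apart. The pattern is known mostly from one *Aeromonas* strain and needs checking in rind organisms.
4. **Clear and acidify promptly.** Spin at 16,000 × g for 10 min, add 100 µL of glacial acetic acid per mL of supernatant, spin again and keep at −20°C. Acid and cold slow oxidation, although other ways of acidifying may work equally well.
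5. **Dilute and filter.** Dilute threefold with 10 mM acetic acid and use a 0.45 µm filter to protect the column.
6. **Separate the compounds.** Load 20 µL on a 4.6 × 250 mm, 5 µm C18 column. Run 90% 10 mM acetic acid with 10% methanol at 1 mL/min. Read homogentisate at 290 nm and L-DOPA at 260–280 nm, and run both standards because retention times vary.
7. **Confirm each peak by spiking.** Other broth components can elute nearby.
8. **Repeat earlier if a brown sample lacks homogentisate.** The precursor may already have been spent. Do not report DOPA-melanin from L-DOPA alone, as colourless cultures can also contain it.
9. **Compare an unpigmented relative.** This helps link the compound to the colour. Where genetic tools exist, the best evidence is that an *hppD* deletion removes both and complementation brings both back.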